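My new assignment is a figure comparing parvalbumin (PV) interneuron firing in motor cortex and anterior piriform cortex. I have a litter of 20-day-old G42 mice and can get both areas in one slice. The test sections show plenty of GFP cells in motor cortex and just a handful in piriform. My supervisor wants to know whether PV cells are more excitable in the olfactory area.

A quick comparison would mistake a change of cell type for a regional difference among PV cells. That handful of labeled neurons is my warning. Piriform G42 cells are adapting, at about 450 MΩ with 1.0 ms spikes and a 70 Hz maximum, whereas local PV-Cre cells are fast-spiking, much like neocortical ones. I will build the figure from PV-Cre recordings in both areas and confirm PV by staining. Since the evidence is limited, I will also test piriform G42 cells with 10 pA steps and plot them separately.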